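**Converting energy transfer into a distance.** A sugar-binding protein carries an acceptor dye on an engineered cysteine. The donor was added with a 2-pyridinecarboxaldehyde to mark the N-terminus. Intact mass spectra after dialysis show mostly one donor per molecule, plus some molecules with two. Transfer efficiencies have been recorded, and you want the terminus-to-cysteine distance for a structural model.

Transfer signals come from wherever the donor actually sits. Persistent double labeling reveals another attachment site, so even molecules with one donor may report the wrong distance. Before modeling, digest the single-donor material and locate the dye by tandem mass spectrometry, searching beyond lysines. If placement is mixed or unresolved, compare several pyridinecarboxaldehydes and a triazolecarbaldehyde on this protein, since performance on other proteins transfers poorly. Evidence with dyes is thin, so check placement and retention using your actual donor. Repeat the measurement with the conjugate that best retains one terminal donor.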